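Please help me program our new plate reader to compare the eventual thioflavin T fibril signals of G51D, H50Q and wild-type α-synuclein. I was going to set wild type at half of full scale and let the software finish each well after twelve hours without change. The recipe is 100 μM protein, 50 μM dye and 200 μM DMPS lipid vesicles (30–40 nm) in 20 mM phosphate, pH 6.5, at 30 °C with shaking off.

Turn off the automatic stop and program readings every 20 minutes for 400 h. With your recipe, G51D shows nothing for about a week, so the software would abandon it. By 400 h it gives roughly 50 or more times the wild-type signal. H50Q reaches about 30 times wild type by 100 h.

Your gain would clip both rises into convincing plateaus. Check the headroom, and try wild type below 1% of full scale first, though I can't promise that setting suits your detector.

Use a foil-sealed nonbinding plate with 0.01% sodium azide, and run triplicates with and without lipid. Compare the order at 40, 100, 200 and 400 h. G51D serves as your late-rising control, so troubleshoot and repeat if it stays flat.

When wells surge, make sure that their volume is unchanged, the protein is intact and fibrils are present. Quote yields only after measuring the protein left in solution. Then confirm with independently prepared protein and report the 400 h order.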